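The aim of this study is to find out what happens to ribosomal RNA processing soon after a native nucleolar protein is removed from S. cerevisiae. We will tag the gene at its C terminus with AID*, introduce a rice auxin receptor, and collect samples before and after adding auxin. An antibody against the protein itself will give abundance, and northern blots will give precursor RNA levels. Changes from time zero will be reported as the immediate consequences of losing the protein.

Each band will reflect three influences: the tag itself, degradation by the receptor without auxin, and degradation triggered by auxin. The first two act before time zero, so a single strain compared with its own first sample could already be short of protein without our seeing it.

The receptor affects both the starting point and the pace. With C-terminally tagged GFP, plain TIR1 costs about 30% of the baseline and clears nuclear signal in about 20 minutes. Skp1-TIR1 keeps the baseline but takes about two hours. This ranking has not been established for native proteins, so we will determine it for ours.

First, we will build the same tagged allele into strains with no receptor, plain TIR1 and Skp1-TIR1, and retain the untagged parent. AID* will be capped on its outer end with Cup1, and both receptors will be expressed from the ACS2 promoter.

Second, we will grow all four on glucose and measure protein, precursor RNA and growth without auxin. The difference between the parent and the receptor-free tagged strain will be assigned to the tag. Any further protein loss in a receptor strain will be counted as leak. If the tag alone disturbs the cells, we will try a different tag or terminus before continuing.

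Third, we will add 1 mM NAA to all four strains in early log phase. Sampling will be densest at the beginning because the target is nuclear, and will continue long enough to follow the slower strain. The treated controls will reveal RNA changes that auxin causes without depletion.

Finally, we will select the receptor before interpreting any processing defect. Plain TIR1 will be used if its untreated protein level and RNA pattern are acceptably close to those of the controls. If it leaks too much, we will use the fusion, on condition that it preserves the protein and removes it quickly enough to study early effects.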